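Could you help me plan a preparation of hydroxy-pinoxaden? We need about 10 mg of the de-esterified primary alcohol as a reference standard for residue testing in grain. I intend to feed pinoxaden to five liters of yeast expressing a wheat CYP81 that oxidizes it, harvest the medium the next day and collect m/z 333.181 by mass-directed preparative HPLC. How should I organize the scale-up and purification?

Run a small pilot to identify the product before you grow five liters. Day-long cultures of this kind turn pinoxaden into the carboxylic acid, with no detectable alcohol in the medium, so expect your planned collection to come up empty even with a good enzyme.

Feed a few milliliters each of expressing and empty-vector yeast, and sample at roughly 3 and 24 hours. Extract the protonated ions at 333.181 for the alcohol, 331.165 for the aldehyde and 347.160 for the acid. Confirm P450-dependent peaks by fragmentation. The acid demonstrates turnover, but it cannot serve as your alcohol standard.

If the alcohol is being lost through further oxidation, an early harvest might catch some. A microsomal incubation is also worth trying, although some wheat CYP81s that work in cells give no detectable product there. Judge either route by the alcohol you can actually recover, and verify the purified material by NMR.

Scale up only a condition that yields enough confirmed alcohol. If the pilot offers none, buy the standard or have it synthesized.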